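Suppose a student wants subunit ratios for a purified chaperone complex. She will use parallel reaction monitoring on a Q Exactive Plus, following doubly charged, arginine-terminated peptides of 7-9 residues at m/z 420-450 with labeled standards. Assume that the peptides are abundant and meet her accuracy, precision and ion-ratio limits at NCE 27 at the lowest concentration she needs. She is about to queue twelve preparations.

**When would such peptides call for a different collision energy?**

They would when weak signal limits the measurement. On this instrument they usually respond best at a direct energy of 10-12, found by starting at 10 and rising by 2 until signal falls.

**Does signal limit her measurement?**

It does not. Every peptide already passes her criteria at the lowest required concentration, so larger peaks would change no conclusion about the ratios.

**What should she run?**

She should run all twelve preparations at NCE 27 and calculate the ratios as planned.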